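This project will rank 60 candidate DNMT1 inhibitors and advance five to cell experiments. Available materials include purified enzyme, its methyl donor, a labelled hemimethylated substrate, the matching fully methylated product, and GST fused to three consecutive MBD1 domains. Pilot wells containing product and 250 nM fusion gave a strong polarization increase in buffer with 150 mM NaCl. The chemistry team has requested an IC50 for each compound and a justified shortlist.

**Establish discrimination first.** Potency estimates require substrate and product to give different signals, which the pilot does not demonstrate. At 150 mM NaCl, the tandem fusion binds them about equally, probably because its multiple domains reinforce nonspecific electrostatic contacts. A fully inhibited reaction could therefore resemble an uninhibited one. Detection will start from 400 mM NaCl and 1.5 µM fusion, with 10–20 nM probe in 20 mM HEPES, pH 7.4, and 0.5 mM each of EDTA and DTT.

**Verify the conditions locally.** These settings rest on one DNA sequence, findings elsewhere are mixed, and competitor DNA has not been evaluated as a substitute for salt. We will titrate both probes to several micromolar fusion at 150, 300, 400 and 500 mM NaCl. We will fit both dissociation constants and select a salt level with a large Kweak/Ktight at which product still approaches saturation. Fusion will be used near √(Kweak × Ktight).

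**Calibrate.** Mixtures spanning 0–100% product will be read after 10–15 minutes. Compound testing will begin only once the response is linear and the endpoints are clearly separated relative to their scatter.

**Separate reaction from detection.** Salt inhibits DNMT1, so reactions will contain no NaCl. Each will then receive an equal volume of 3 µM fusion in 800 mM NaCl, or twice our optimized concentrations. This addition stops catalysis, enables selective binding, and frees probe from enzyme that would otherwise inflate polarization.

**Estimate potency.** Readings will be converted to product fractions using the calibration. Activity relative to vehicle controls will be fitted against compound concentration to obtain IC50 values with confidence intervals.

**Exclude interference.** Apparent inhibitors will be added to an enzyme-free 1:1 mixture of substrate and product. Compounds that shift its signal will be set aside for an independent assay, and the five most potent remaining candidates will advance.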